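Can a normal blood test prove that a heart was never injured? In mice that fall ill days after a single toxic dose, it cannot. Injury markers may peak and subside before symptoms begin, probably because release slows and the blood clears them quickly. Finding nothing at the end leaves the middle unknown. Keep that in mind as we consider your proposal.

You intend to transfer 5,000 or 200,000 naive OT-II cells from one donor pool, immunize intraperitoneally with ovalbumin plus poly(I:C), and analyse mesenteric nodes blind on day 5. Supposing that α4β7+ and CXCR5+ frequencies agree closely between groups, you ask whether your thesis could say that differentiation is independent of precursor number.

That sentence covers the whole response, while your evidence would cover one moment, late enough for a difference to have subsided. Your matching nodes would be the normal blood test, and the overlooked episode falls on day 3.

At that point, recipients of 50,000–200,000 cells have a greater α4β7+ fraction than recipients of 5,000, the reverse of what competition for priming implies. It is gone by day 5. We have no established explanation, and neither CXCR5+ frequency nor relative egress varies detectably with dose.

You could claim only that those markers agree on day 5. To say more, add day 3 nodes and a 50,000-cell group under the same immunization. Give the difference from the lowest dose, with its confidence interval, for each marker and day, and describe the early α4β7 excess as dose-dependent.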